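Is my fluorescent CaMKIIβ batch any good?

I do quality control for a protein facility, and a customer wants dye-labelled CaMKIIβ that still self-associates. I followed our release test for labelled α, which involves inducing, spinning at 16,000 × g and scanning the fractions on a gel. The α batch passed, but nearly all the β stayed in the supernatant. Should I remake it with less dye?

Keep the batch for now. Even unlabelled β can fail that test, because its clusters sediment slowly, probably owing to their size or loose packing.

Clear the stock at 100,000 × g for 45 min, induce, and then spin at 100,000 × g for 30 min, with both runs at 4 °C. Include non-induced tubes, since some free kinase will come down. Look for a higher pellet/(pellet + supernatant) after induction, expecting a weaker response than α gives. Your dye's effect is unknown, so compare labelled and unlabelled β at both forces.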